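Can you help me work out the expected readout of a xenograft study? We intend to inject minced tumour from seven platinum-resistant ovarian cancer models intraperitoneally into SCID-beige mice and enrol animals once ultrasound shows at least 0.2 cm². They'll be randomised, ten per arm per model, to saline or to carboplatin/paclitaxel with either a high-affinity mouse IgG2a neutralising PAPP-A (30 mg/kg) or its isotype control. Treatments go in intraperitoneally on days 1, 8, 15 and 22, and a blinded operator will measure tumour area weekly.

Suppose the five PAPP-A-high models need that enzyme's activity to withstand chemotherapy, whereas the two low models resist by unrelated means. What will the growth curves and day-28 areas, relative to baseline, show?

The informative comparison is chemotherapy plus antibody against chemotherapy plus isotype. Because all seven models are resistant, the isotype arms should keep growing or stall only partly, while saline tumours grow fastest.

Poor antibody penetration could make a dependent tumour look unresponsive, but that is unlikely here. Each dose is roughly 0.6 mg, giving plasma concentrations around the micromolar range, and mouse IgG2a persists well between weekly injections. Even a few percent of that in tumour fluid should comfortably exceed what a high-affinity antibody needs. The tumours start at only about 5 mm across, and PAPP-A is extracellular and accessible.

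In the five PAPP-A-high models, the antibody curves should therefore separate from the isotype curves over the successive doses, flattening or turning downward. Their day-28 areas relative to baseline should rank lowest with antibody, then isotype, then saline, falling below baseline where the restored chemosensitivity is strong enough. In the two low models, the antibody and isotype curves should overlap, ending at similar areas, probably above baseline.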